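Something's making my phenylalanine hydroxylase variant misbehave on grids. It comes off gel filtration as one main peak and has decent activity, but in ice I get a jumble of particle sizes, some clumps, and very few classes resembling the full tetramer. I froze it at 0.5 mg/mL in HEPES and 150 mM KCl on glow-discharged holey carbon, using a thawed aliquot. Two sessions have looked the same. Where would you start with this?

I'd suspect damage at the air-water interface first, then freeze-thaw aggregation, then a weakened tetramer. Start with negative stain on a thawed aliquot, ideally beside fresh protein. Uniform particles implicate grid freezing, while clumps only after thawing implicate storage.

For interface damage, try 4 to 8 mM CHAPSO added just before plunging, with protein at 4 to 6 mg/mL because detergent lowers particle counts. Graphene oxide at about 0.1 mg/mL is the fallback.

For thaw damage, rerun gel filtration and freeze the peak that day.

If particles look small even in stain, check by SEC-MALS, since one peak can hide a dimer-tetramer mixture. Higher concentration or mild BS3 crosslinking should help. Adding 1 mM phenylalanine also favors tetramers, but gives you the activated conformation.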